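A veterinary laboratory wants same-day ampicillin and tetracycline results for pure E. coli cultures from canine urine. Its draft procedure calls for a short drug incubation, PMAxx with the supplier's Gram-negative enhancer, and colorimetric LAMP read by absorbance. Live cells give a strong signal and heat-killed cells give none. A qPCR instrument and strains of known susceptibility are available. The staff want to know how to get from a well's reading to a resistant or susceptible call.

Using enhancer everywhere and equating lost signal with susceptibility assumes that only drug-susceptible cells admit dye. That assumption can fail.

Signal comes from DNA the dye did not reach. With N cells, of which a fraction q is permeable, available template is roughly N(1 − q). A useful test needs low q in exposed resistant cells and high q in exposed susceptible cells.

However, q depends on drug and enhancer together. Ampicillin plus enhancer can push it toward one even in resistant cells, perhaps through sublethal wall stress, giving false susceptibility. Tetracycline without enhancer can leave it low in susceptible cells, giving false resistance. Live and heat-killed controls measure neither situation. It follows that each drug needs its own calibration:

1. Prepare known resistant and susceptible strains at about 10^7 CFU/mL, plus heat-killed and no-template controls.
2. Incubate the strains for 30 minutes at 37°C with and without drug, using a final 16 µg/mL ampicillin or 8 µg/mL tetracycline.
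3. Divide each among no dye, 25 µM PMAxx, and 25 µM PMAxx with 1× enhancer. Allow 10 minutes in darkness, then illuminate for 10 minutes on ice.
4. Run LAMP and convert absorbances to (sample − blank)/(no-template control − blank). A positive exceeds the no-template mean plus two standard deviations on that scale.
5. Choose the condition leaving exposed resistant cells near the live signal and exposed susceptible cells negative. Expect to omit enhancer for ampicillin and include it for tetracycline.
6. Verify by qPCR that ΔCt, meaning Ct with dye minus Ct without, resembles live controls for exposed resistant cells and is larger for susceptible ones.
7. Run both exposed strains with every batch. If either fails, or ampicillin signal vanishes under unvalidated enhancer conditions, report "indeterminate," repeat correctly, and confirm by broth microdilution.

Positive isolates are then presumptively resistant and negative ones presumptively susceptible. Evidence is thin and false susceptibility remains possible, so validate locally against microdilution. Resistance mechanism may matter, and other drugs, species, mixtures and low loads are unestablished.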